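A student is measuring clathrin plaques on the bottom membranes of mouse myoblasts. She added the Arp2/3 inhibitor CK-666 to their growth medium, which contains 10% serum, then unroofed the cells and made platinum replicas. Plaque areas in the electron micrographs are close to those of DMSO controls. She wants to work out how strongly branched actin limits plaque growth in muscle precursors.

Subtracting these means would understate the role of Arp2/3. Each mean pools plaques that lost their branched actin with plaques that kept it. If only the former respond, observed change ≈ fraction cleared × full effect. In 2–10% serum, much branching survives CK-666, shrinking that fraction.

To raise it, give 0.1% serum for about 18 hours, then 200 µM drug for 4 hours, still in 0.1%. Starvation adds its own enlargement, so subtract equally starved DMSO controls. Finally, score plaques touching branched networks in the replicas. Unless most treated plaques lack them while controls keep them, a null result is inconclusive.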